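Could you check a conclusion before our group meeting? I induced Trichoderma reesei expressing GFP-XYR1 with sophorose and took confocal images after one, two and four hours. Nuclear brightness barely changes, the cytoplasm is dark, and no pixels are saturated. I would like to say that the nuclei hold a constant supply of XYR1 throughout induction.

For now, say only that nuclear fluorescence persisted. XYR1 could be disappearing while its protease-resistant GFP survives. Free GFP seems to leave Trichoderma nuclei poorly, so dark cytoplasm proves little.

Repeat the induction, freezing mycelium whenever you image. Extract cold with protease inhibitors and run an equally loaded anti-GFP Western blot that resolves the fusion from 27 kDa GFP. Divide full-length signal by total GFP-specific signal. If that fraction stays high, brightness is a reasonable guide. Otherwise, follow the loading-normalized full-length band, using nuclear fractions to establish nuclear amounts.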